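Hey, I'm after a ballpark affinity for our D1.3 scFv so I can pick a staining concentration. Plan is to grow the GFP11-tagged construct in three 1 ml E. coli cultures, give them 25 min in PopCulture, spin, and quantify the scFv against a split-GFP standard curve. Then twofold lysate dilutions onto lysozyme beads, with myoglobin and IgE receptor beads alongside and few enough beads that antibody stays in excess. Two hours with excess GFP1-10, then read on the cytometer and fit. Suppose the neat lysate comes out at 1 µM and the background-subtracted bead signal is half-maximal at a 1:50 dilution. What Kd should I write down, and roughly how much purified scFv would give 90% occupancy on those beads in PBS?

The straightforward reading is 1 µM divided by 50, giving a Kd of about 20 nM. Occupancy is concentration divided by concentration plus Kd, so 90% takes nine times that, or about 180 nM.

What could undo it is the free, active scFv concentration being very different from the one you plot. Depletion by the beads would do that, but you have kept antibody in excess. Split GFP also counts tagged protein that cannot bind, although spinning removes the insoluble material. If only half of what remained were active, the true Kd would be 10 nM and your staining concentration would simply be a little generous, which is fine for a ballpark.

The crude lysate is unlikely to shift things much either. At the midpoint, detergent and bacterial protein are diluted fiftyfold, and the myoglobin and IgE receptor beads will reveal general stickiness. Two hours is ample for an ordinary scFv to equilibrate at these concentrations. With GFP1-10 in excess, any incomplete complementation should scale the signal similarly across the series and leave the midpoint about where it is.

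So the simple reading holds. Write down an apparent Kd of roughly 20 nM, and use about 180 to 200 nM purified scFv in PBS for 90% occupancy. For a protein of around 28 kDa, that is roughly 5 µg/ml.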